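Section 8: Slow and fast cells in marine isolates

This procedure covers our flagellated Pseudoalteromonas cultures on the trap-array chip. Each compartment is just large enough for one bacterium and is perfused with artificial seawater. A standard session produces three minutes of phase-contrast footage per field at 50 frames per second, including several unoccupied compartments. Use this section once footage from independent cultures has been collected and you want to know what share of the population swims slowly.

Steps 2 and 5 matter most. A confined swimmer may alternate between energetic movement and long slow episodes. Scoring its entire recording hides this, so even a repeatable two-peaked histogram can exaggerate the number of slow cells.

1. Export each compartment's average brightness for every frame, because cell movement appears as fluctuation in this signal.

2. Advance a 5-second window through the trace, computing M(t) = SD(window)/SD(unoccupied compartment). Plot it cell by cell. A bacterium that occupies both high and low levels shows that slowness can be temporary.

3. Run dead and nonmotile cells at the same perfusion rate, because baselines depend on the setup. Exclude nothing on this basis, or you risk losing around half the low mode.

4. Build a histogram of M with cells weighted equally, so that longer traces cannot dominate. Given two modes, fit two Gaussians and use their weighted intersection as the state boundary. Otherwise, present a continuous distribution, since a split would be arbitrary.

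5. Tabulate each cell's slow-episode lengths and q, its fraction of windows beneath the boundary. Start with q over 0.9 for persistently slow, under 0.1 for persistently fast, and the rest as switching. This distinguishes staying slow from passing through a slow state.

6. Repeat with different windows, cutoffs and clipped recordings, because the suggested cutoffs are untested and episodes may outlast the footage. If the persistently slow share has not leveled off by three minutes, label it an upper bound and extend filming.

7. Draw bootstrap samples of cultures and cells. Treating overlapping windows as independent would make the intervals too narrow.

8. Log the three fractions, observation time and number of persistently slow cells matching nonmotile controls. For a two-way summary, merge switching and fast cells as capable of fast swimming. Log mean q on its own line, because it measures time spent slow.

9. Compare your result with a whole-recording fit, since the size of the overcount is poorly known. Name the chip design, as geometry may affect switching. Statements about open-water speed need unconfined tracking.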